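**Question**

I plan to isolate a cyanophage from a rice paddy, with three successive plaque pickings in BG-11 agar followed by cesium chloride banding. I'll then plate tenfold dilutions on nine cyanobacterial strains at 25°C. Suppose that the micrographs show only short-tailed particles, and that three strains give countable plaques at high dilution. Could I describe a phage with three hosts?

**Best answer**

Most people would worry about killing without infection, but separate plaques at high dilution show that something is multiplying.

I'd look instead at how you get to "a phage". Your physical evidence is density and outline, and whenever different things agree in the properties measured, they are counted as one. Chemists meet this when a lengthened sugar-containing chain leaves a column alongside its precursor because the added units' effects cancel. Here, two phages could share the band, and you might award one of them the hosts of both.

Repeated picking doesn't close the gap. Two genomically different phages of the same form can come through three rounds and a gradient, and reappear together in single plaques. Evidence is limited, and the cause is unknown.

Write that the stock has one morphotype and infects three strains. Then sequence nuclease-treated particles from it and assemble de novo, keeping every viral contig. If several genomes emerge, test fresh plaque lysates with genome-specific primers, and use quantitative PCR to see which member increases on each host.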